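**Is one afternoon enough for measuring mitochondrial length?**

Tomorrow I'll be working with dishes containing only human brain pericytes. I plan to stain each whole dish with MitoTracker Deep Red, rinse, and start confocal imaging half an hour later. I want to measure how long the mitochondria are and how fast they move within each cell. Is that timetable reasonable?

**Best answer:** Your images come from dye accumulating in each cell's mitochondria and revealing their outlines. Passive spread of that dye misleads people when they mix stained donors with unstained recipients and read recipient fluorescence as mitochondrial transfer. That is why pericytes get about 24 hours of washout before meeting astrocytes.

Every cell in your dish is deliberately stained, and neither length nor speed depends on which cell first held the dye. Stain, rinse and image tomorrow afternoon, just as you propose.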